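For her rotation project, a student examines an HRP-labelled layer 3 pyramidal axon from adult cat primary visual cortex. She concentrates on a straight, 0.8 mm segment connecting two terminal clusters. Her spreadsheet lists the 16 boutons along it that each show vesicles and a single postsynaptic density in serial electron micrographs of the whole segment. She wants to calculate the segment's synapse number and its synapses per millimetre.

**1. When would a count from such a segment overstate its synapses?**

It would do so if the entries were swellings identified by light microscopy alone. Between the clusters of these axons, roughly one swelling in two has mitochondria but lacks vesicles and makes no synapse. Such counts are scaled by a tentative factor of 0.55, while counts within clusters stay essentially unchanged.

**2. Which detail decides whether her count needs scaling?**

Every listed bouton has vesicles and a postsynaptic density visible by electron microscopy. Nonsynaptic swellings never entered her spreadsheet, so no scaling is needed. Multiplying by 0.55 would remove them a second time in effect, discarding nearly half of her real synapses.

**3. What should she report?**

She should count one synapse per listed bouton and divide by length in the ordinary way. The segment makes 16 synapses, and its density is 16 ÷ 0.8 = 20 synapses per millimetre. She should state her identification criteria and make clear that the value describes this one segment.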